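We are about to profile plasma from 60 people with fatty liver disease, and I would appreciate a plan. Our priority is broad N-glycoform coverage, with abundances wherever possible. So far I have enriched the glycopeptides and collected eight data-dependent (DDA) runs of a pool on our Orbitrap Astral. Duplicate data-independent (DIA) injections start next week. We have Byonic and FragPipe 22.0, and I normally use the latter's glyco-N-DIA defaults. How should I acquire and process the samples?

Make a direct Byonic search your source of coverage. Your usual workflow writes a glycan into the library only if it has a UniMod identifier, so close to half of what you identify may never become available for matching. Further pool injections and a bigger glycan database cannot get around that rule.

1. Set the precursor range from your pilot identifications. A sensible start is m/z 955–1655, with 3 Th windows, 4 ms injections and 30% normalized collision energy. Wider windows mix more precursors, and higher energy gains matches at the expense of informative Y ions.

2. Load the DIA spectra into Byonic and have it calculate precursor mass and charge from MS1. Permit two precursors per scan, at 10 ppm precursor and 20 ppm fragment tolerance. Apply a 1% false discovery rate to each run and require both duplicates. Avoid substituting MSFragger with the files labeled as DDA, which yields hardly anything. Running DIA-Umpire first gives only about a quarter of Byonic's depth.

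3. For abundances, search the DDA runs and export a library before processing the cohort. Collapse the accepted identifications and the library to unique peptide-glycan pairs. Compute retention = pairs exported / pairs identified, overall and for each composition. Check compositions with zero retention against the builder's UniMod table.

4. If there are gaps, try extending the table or using a builder that takes arbitrary masses. Both repairs are unproven, as is quantifying the direct hits from MS1. Recalculate retention and confirm that restored glycans receive quantities. Failing that, report direct-search coverage and describe quantification as partial.

5. Examine Y ions and monoisotopic assignments for any hit behind a conclusion. Two fucoses lie just 1.02 Da from one sialic acid, and oxidation imitates the difference between hexose and fucose.

This advice has little validation across plasma samples, so compare the routes on your first duplicates. Byonic controls errors for peptides, and a longer list does not guarantee correct glycans.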